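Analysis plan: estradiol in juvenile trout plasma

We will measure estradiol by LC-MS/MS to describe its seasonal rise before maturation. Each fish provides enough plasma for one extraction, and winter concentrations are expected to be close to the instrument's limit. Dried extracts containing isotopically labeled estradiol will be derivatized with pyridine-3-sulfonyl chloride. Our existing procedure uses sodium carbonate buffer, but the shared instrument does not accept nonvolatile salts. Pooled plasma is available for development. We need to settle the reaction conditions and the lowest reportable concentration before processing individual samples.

We will replace the buffer with quinuclidine in acetonitrile, which should give about as much product as carbonate. The familiar catalyst 4-dimethylaminopyridine (DMAP) can be expected to give less than half as much with our reagent, and roughly two thirds as much with dansyl chloride. At constant noise, halving the yield doubles the quantification limit, putting the winter samples at risk. The labeled standard corrects concentrations but cannot restore signal.

1. We will add the sulfonyl chloride and quinuclidine free base in acetonitrile to dried, spiked pool extracts. The base must neutralize the HCl released, with an extra equivalent if the reagent is a hydrochloride.
2. We will begin at 60 °C for 15 minutes. These are dansylation conditions and require confirmation for our reagent.
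3. We will vary base concentration and time in replicate extracts and select conditions where the product signal plateaus.
4. Because a poor reaction can also plateau, we will derivatize equal amounts of estradiol in carbonate buffer. Both sets will be desalted identically before injection.
5. We will calculate relative yield as 100 × (product area with quinuclidine)/(product area with buffer), aiming for about 100%. We will use absolute areas, since the co-derivatized standard shares any loss and hides it in a ratio.
6. We will infuse preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time will indicate ion suppression, which could otherwise be mistaken for poor conversion.
7. We will divert early-eluting base to waste and establish the quantification limit in trout plasma.

Support for this choice is limited to estradiol in one laboratory, and matching carbonate does not prove complete conversion. We will measure residual estradiol if completeness matters. Any change of analyte or reagent will require a fresh benchmark, since DMAP does work with the activated aryl fluoride MPDNP-F.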